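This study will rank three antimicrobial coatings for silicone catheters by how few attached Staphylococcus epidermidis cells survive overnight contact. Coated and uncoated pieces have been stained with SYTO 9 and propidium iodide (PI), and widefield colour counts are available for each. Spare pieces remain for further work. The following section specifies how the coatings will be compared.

SYTO 9 binds at the cell periphery as well as to nucleic acids, and PI does not remove that peripheral signal. A damaged, apparently emptied cell can thus persist as a PI-negative ring that looks solid green in widefield. A coating that empties cells could then rank unfairly badly.

1. Existing green fractions will be labelled upper limits on survival among imaged cells, and red fractions lower limits on damage.
2. Before ranking, we will examine green cells by structured illumination on coated, uncoated and killed-control pieces. This check is necessary because laboratories report mixed results and the evidence comes chiefly from one ethanol-treated Staphylococcus aureus strain.
3. Using separate channels, we will count filled green cells lacking PI (I), cells with red centres (R), and hollow green cells (H).
4. Coatings will be ranked by I/(I+R+H). Colour counting inflates this by 1+H/I, so each coating needs its own measurement of H.
5. Frequent red shells surrounding green centres will invalidate the limits in step 1, since extracellular nucleic acids can make intact cells appear damaged.
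6. Recovered cells will be plated, because membrane integrity does not establish viability.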